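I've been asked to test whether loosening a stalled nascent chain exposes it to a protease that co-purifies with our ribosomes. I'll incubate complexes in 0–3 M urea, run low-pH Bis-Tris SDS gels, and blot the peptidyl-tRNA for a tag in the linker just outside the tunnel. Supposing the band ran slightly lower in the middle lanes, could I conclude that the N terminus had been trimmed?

The obvious fear is that trimming would remove the epitope, but our tag sits at the other end of the domain.

What bothers me is inferring size from speed when each sample has been treated differently. An intact molecule can carry some effect of its treatment into a denaturing gel, and so look shorter than it is. I could end up hunting a protease that never touched my chain.

So no, I couldn't. Urea incubation alone can make peptidyl-tRNA run faster on these gels at intermediate concentrations. That is known from one protein system and remains unexplained, but it depends on the tRNA. I'll split every sample after incubation, digest one half with RNase A, and run the halves side by side. A level row of full-length free chain would put the dip down to the attached tRNA. Only if differences persist, with digestion complete and the gel running straight, will I pursue proteolysis.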